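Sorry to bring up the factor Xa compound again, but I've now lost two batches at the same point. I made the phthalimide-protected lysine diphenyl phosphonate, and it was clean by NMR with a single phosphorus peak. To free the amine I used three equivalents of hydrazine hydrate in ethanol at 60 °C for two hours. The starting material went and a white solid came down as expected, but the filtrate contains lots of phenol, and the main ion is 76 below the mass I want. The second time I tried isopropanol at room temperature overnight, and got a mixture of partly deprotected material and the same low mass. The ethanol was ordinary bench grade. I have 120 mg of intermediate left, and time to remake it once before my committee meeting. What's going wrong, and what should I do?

You are almost certainly hydrolysing one phenyl ester. Replacing phenoxy with hydroxy loses 76 and releases phenol, whereas exchange with ethanol would lose 48, and with isopropanol 34. Hydrazine hydrate supplies both base and water, and the freed amine adds more base, so drier alcohol alone is unlikely to cure it. The monoester won't be a useful covalent inhibitor.

With time for one remake, I'd carry the side-chain nitrogen as an azide and start now, running small rescue trials alongside. Avoid Boc here, since the mono-Boc aldehyde cyclises and the di-Boc version condenses very poorly.

1. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with dichloromethane, acid or copper. Small azides can explode, so work on a small scale behind a shield and never distil them. Oxidise to 5-azidopentanal with Dess-Martin periodinane, then condense overnight using copper triflate in dichloromethane rather than hot acetic acid. Try a small portion before committing everything.

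2. Release the amine last, with polymer-supported triphenylphosphine in THF at room temperature, allowing about three days. Include a little water to hydrolyse the iminophosphorane, and pilot this too, checking that both esters survive. Filter, acidify with TFA, evaporate and precipitate the salt with cold ether.

3. Meanwhile, use two 10 mg portions of your existing material. Treat one with about two equivalents of commercial anhydrous hydrazine solution in dry THF, and the other with three to five equivalents of hydrazine acetate in dry THF with a little DMF. Start at room temperature. Either may be slow, so treat these as trials.

4. Check acid-quenched samples by LC-MS at 30 minutes, two hours and six hours. An ion 162 above the desired product is the ring-opened intermediate, which still needs to cyclise. If the ion 76 below grows as fast as the product, abandon that condition.

If either trial works, run half the remainder. Acidify with TFA before concentrating, filter off the phthalhydrazide, and purify by reverse-phase HPLC with 0.1% TFA. Even a modest conversion could give enough for your committee and first assays.

Whichever route succeeds, skip basic washes and store the amine as its dry salt at −20 °C.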